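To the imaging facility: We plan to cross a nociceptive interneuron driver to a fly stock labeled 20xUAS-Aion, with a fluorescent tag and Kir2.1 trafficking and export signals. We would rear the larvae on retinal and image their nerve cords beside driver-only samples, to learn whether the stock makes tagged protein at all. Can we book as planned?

You are making a lot of a membrane protein, and such a load can upset cells even without activation. This Aion design can impair larval behavior in darkness, possibly through leak or overload. That misleads people who take unlit behavior as normal and measure silencing against it.

Your larvae may well be impaired, but you are asking only whether the protein is made. Tag fluorescence in the expected cells, absent from the driver-only samples, answers that however the animals behave. You need no weaker line or behavioral controls for this purpose. Book the session, keep the 20xUAS stock, and image both groups at the same settings.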